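**Testing mutants in a temperature-sensitive host**

In temperature-sensitive yeast, a plasmid-borne mutant that binds its partner weakly can support only weak growth, yet support good growth in a host depleted of the resident protein. Relying on the temperature-sensitive host alone may therefore lead you to underrate the mutant.

An inactivated protein need not be absent, and if it still binds a limiting partner, it displaces weak binders more than strong ones. Such competition is one possible explanation. Alternatively, the mutant may itself be heat-sensitive.

If the protein forms dimers or larger assemblies with itself, the resident protein can also hide defects, apparently through mixed assemblies. Mutants of the *E. coli* sliding clamp can complement a temperature-sensitive host yet fail to support life alone.

**Where this applies**

The weak-binder effect rests on thin, qualitative evidence for strongly expressed, truncated *Pneumocystis carinii* eRF3, partnered with yeast eRF1 in *Saccharomyces cerevisiae* YK21-02. Another host allele or expression level might change it. Results differ between labs, so check your own system whenever a conclusion depends on the score.

**What to do**

1. Retest weak binders that score poorly with the resident protein depleted. For yeast eRF3, replace the chromosomal promoter with a tet-OFF promoter and score transformants on selective plates containing 7.5 μg/ml doxycycline. This requires a new strain, but can raise weak binders from weak to good growth while leaving normal binders unchanged.
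2. For self-assembling proteins, also recheck mutants that score well. Try plasmid shuffling in a deletion strain first.
3. Confirm by blot that the resident protein is gone.
4. Spot the mutant, wild type, empty vector and a partly defective normal binder in both hosts at the same restrictive temperature. Plate the depletion or deletion host at normal temperature too. If only the weak binder recovers at matched temperature, test for competition by adding back the temperature-sensitive protein.

**Which result to trust**

A temperature-sensitive host remains useful for screening, and for this eRF3, good growth there holds up after depletion. Once the resident protein is shown to be gone under assay conditions, you can treat the host as a null for judging function at that temperature.

Otherwise, decide from the comparison. If the mutant recovers only when cooler, report it as heat-sensitive. If it does better or worse without the resident protein at matched temperature, judge it in the host lacking that protein. If the hosts agree, keep the original score.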